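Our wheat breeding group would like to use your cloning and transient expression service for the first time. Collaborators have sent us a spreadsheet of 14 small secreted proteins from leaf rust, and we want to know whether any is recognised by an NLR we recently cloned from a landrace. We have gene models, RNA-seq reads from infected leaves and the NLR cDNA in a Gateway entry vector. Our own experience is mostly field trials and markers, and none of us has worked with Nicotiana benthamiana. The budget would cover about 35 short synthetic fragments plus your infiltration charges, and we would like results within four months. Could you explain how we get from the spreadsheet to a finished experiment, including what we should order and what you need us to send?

We would express each candidate with your NLR in benthamiana leaves and look for cell death, which signals recognition. Four months is realistic.

Please send the spreadsheet, gene models, reads, NLR plasmid and its sequence, and say whether the sequenced isolate is avirulent on your landrace.

Before you order, we would check the models against the reads. Then order 14 codon-optimised, Gateway-compatible, complete coding sequences, leaving 21 fragments for alleles. NLRs detect proteins inside cells, so we would replace each signal peptide with a start codon by PCR and test both forms, since either can fail. Overcutting can prevent recognition, so we would add shorter deletions where predictors disagree or the signal peptide exceeds about 30 residues. PCR also gives versions without stop codons for tagged expression checks alongside untagged testing.

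Allow two weeks for design, six for synthesis and cloning, and four for three runs, including each partner alone and a positive control. Negatives are inconclusive and may merit retesting in wheat protoplasts.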